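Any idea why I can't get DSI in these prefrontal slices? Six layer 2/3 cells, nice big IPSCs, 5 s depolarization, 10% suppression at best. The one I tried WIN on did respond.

Most likely you're stimulating mainly CB1-negative inputs. Big IPSCs are often dominated by parvalbumin cells, which swamp the CCK inputs that show DSI. A WIN response in one cell doesn't tell you much about the other five. Turn the stimulus down to give roughly 100 to 300 pA and try several electrode positions. Alternatively, add 2 to 5 µM carbachol, with glutamate receptors blocked, and look at spontaneous IPSCs. It recruits CCK cells and boosts endocannabinoid release.

Next I'd suspect too little postsynaptic calcium. Use a cesium internal with only 0.1 to 0.2 mM EGTA, no BAPTA, and fresh ATP and GTP. Step to 0 mV, keep series resistance below about 20 MΩ, and test within 5 to 15 minutes of break-in. Make sure they're pyramidal cells, too.

You could also be missing the peak, particularly in warm slices. Stimulate every 2 to 3 seconds, starting within 2 seconds of repolarization, and average the first few responses over three trials.

To separate these, test DSI and then WIN on the same input. Weak WIN suppression points to the inputs, while strong suppression without DSI points to induction or timing. If it still fails, try CA1 pyramidal cells with the same solutions as a positive control. Once you have DSI, confirm that 2 µM AM251 blocks it, using preincubated slices.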